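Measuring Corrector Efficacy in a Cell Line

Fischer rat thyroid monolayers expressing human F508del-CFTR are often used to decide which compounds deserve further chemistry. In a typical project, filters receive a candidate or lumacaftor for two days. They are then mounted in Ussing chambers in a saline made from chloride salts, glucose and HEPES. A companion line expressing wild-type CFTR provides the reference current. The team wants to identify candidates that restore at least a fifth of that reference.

Add phosphate to both recording baths before judging any candidate. Use 1.24 mM K₂HPO₄ with 2.4 mM KH₂PO₄ in place of 4.9 mM KCl. Introduce calcium from a separate stock, adjust the mixture to pH 7.4 at 37°C, and confirm that it stays clear. The enhancement depends on apical sodium, so lower apical chloride only with sodium gluconate.

A phosphate-free bath may reveal only about a quarter of the lumacaftor-rescued current in these cells. Division by the reference cannot cancel this loss, since wild-type current is not detectably affected. A useful compound could therefore miss the cutoff.

Measure CFTRinh-172-sensitive current, I, in treated, vehicle and wild-type monolayers under the same conditions. Efficacy is 100 × I(treated)/I(wild-type), tabulated alongside the vehicle result.

Support for the effect is still narrow, and its size for a new compound cannot be assumed. Determine it on paired filters with and without phosphate, keeping potassium, chloride and pH equal. Previously rejected compounds need fresh recordings, because no general multiplier exists.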